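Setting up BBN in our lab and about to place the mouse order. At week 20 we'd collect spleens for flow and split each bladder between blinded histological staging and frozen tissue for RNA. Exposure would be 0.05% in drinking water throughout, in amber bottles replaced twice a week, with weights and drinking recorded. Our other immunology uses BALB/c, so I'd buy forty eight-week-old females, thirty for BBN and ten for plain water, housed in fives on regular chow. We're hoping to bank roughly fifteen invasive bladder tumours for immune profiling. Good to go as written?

Fifteen invasive tumours from thirty exposed mice requires half the animals to have invasion by week 20. That is a plausible expectation for 0.05% BBN in male C57BL/6 mice, the usual host, but this order changes both sex and strain while keeping the same timetable.

Sex is the clearer problem. Androgen signalling promotes BBN carcinogenesis, and females generally develop tumours later than males. At a fixed endpoint, many female bladders may therefore show only hyperplasia, dysplasia or carcinoma in situ. Susceptibility also varies with genetic background, so BALB/c cannot be assumed to follow the same course. If invasion reached only 20%, for illustration, the bank would hold six tumours, and the shortfall would emerge after five months, with every animal already killed.

Delivery is much less worrying. Amber bottles and twice-weekly replacement limit degradation, and drinking records across six exposed cages would reveal poor intake. Ten controls are reasonable for the comparison. Bladder halves can differ because lesions are focal, but that is an ordinary limitation of paired histology and RNA, and matters less than whether invasive lesions form at all.

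Keeping BALB/c females would preserve comparability with the laboratory's other immunology, but would call for a pilot or an open-ended exposure. Switching only to BALB/c males would leave the strain uncertainty and add a considerable risk of fighting during long group housing. Nothing in the stated aim requires that background, since the experiment has its own controls. Even in a susceptible host, however, a true incidence of 50% would leave thirty mice short of fifteen tumours about four times in ten, so the endpoint needs some flexibility.

The order should change to forty male C57BL/6 mice, keeping the age, allocation and dosing. As one precaution, stage six exposed animals, one per cage, at week 20 before collecting the rest. If at least four show invasion, proceed with collection. Otherwise, continue the remaining mice and their controls to about week 24, subject to humane endpoints, with that extension written into the animal protocol from the start.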